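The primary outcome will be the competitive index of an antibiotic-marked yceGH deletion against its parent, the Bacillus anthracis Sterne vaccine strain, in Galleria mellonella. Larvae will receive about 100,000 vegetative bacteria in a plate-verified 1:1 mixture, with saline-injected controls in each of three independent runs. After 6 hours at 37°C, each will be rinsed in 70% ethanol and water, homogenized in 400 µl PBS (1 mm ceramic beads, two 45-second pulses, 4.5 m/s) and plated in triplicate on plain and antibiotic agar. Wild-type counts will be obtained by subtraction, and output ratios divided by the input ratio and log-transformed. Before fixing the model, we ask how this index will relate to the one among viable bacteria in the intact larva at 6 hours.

Both strains must survive homogenization before they can be counted, so a stress-sensitive mutant could in principle be lost in the tube and appear to have been lost in the larva. To create even a twofold defect, however, processing would have to halve the mutant's survival relative to its parent's. These conditions are poorly suited to doing that. Efficient breakage of Gram-positive bacteria generally calls for beads of about 0.1 mm and harder or longer agitation. Beads of 1 mm, run for 90 seconds in total at moderate speed, mainly disperse larval tissue, and heating should be modest. Sensitivity to chemical or host stresses also does not imply a wall that fails under mechanical shear. The strains share one tube, so any loss common to both cancels in their ratio.

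We therefore expect the plated index to track the index among viable bacteria in the intact larva at 6 hours, within counting error, and will model it without a processing correction. Triplicate plates will be averaged to give one log index per larva, with run included as a blocking factor. Saline-injected larvae will show whether resident flora contribute colonies on plain agar.

A mean log index near zero will indicate similar net growth and survival. A value reliably below zero will be read as a competitive disadvantage of the marked deletion strain within the host, with an index of 0.1 representing a tenfold fall relative to the parent.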